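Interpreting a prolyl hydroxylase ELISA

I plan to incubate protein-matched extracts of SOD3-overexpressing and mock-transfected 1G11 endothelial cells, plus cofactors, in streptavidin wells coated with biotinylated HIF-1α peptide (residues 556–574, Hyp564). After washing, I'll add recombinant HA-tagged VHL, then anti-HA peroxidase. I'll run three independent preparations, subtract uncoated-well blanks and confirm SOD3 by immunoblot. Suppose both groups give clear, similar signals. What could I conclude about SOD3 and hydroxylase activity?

Let's imagine we report that SOD3 has no effect and later prove wrong, despite clean blanks, consistent preparations and a convincing immunoblot. Working backwards, peroxidase reports HA, HA reports bound VHL, and VHL reports hydroxyproline at position 564. Where did that hydroxyl group come from?

We put it there when we coated the plate. Hyp564 means the peptide is already hydroxylated, so we have supplied the enzyme's product and left it no target proline to convert. VHL will bind whether the extract is highly active, inhibited or absent. Our uncoated blanks can't reveal this because they lack the peptide altogether. With the peptide as specified, this affects essentially the whole signal.

Could VHL also bind regardless of hydroxylation? Its preference for the hydroxylated sequence is very strong, and a small HA tag is unlikely to erase that. We don't need faulty recognition to explain the result, since correct recognition predicts it.

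So we could conclude nothing about SOD3's effect on hydroxylase activity. Clear, similar signals would show only that the coating and detection work. We should repeat the assay with biotinylated 556–574 peptide carrying unmodified Pro564, supplying 2-oxoglutarate, ferrous iron and ascorbate, and keep the Hyp564 peptide as a positive control and calibration standard. Unmodified peptide with no extract, heated extract or a hydroxylase inhibitor should give little signal, which also checks VHL's specificity. We can then compare the groups at incubation times and extract amounts where the signal is still rising linearly.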